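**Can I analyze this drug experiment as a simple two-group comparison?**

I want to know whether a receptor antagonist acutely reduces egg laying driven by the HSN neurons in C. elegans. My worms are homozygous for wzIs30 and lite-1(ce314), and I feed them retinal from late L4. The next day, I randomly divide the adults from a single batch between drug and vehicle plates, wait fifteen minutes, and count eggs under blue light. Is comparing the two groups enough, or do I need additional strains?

**Best answer**

Each count reflects both the HSNs that a worm grew during development and how well the circuit signals during the test. Some wzIs30 homozygotes grow abnormal HSNs. That becomes a source of bias when you compare genetic backgrounds, because a mutant may suffer more damage than its control. In that case, people mate transgene-homozygous males to matching nontransgenic hermaphrodites, assay the heterozygotes, and inspect the neurons in each genotype.

Your worms, however, come from one batch and are randomized as adults. Their HSNs have already formed when they meet the drug, so any poorly wired animal is equally likely to land in either group. There is no difference in susceptibility to confuse with your treatment. Your two-group comparison is right, and you need no additional strains.

I would run it like this:

1. Pick late L4 hermaphrodites and keep them on all-trans retinal in the dark for 24 hours. Keep some without retinal to confirm that laying depends on channelrhodopsin.
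2. Randomly assign about 20 adults to drug and about 20 to vehicle, with the same solvent concentration on both plates.
3. Stagger the transfers so that each worm gets fifteen minutes of exposure, and alternate between groups as you test. Have someone code the plates if you can.
4. Count eggs over 60 seconds of blue light at constant intensity. Also record the delay to the first egg and whether the animal responds at all.
5. Keep the zeros in the analysis. Report the difference in mean count with a confidence interval, along with latency and the proportion of nonresponders.
6. Repeat on separate days, randomizing within each batch, and account for day in the analysis.

A reproducible drop on the drug plates means that the compound acutely reduces HSN-evoked laying in this strain, which is the question you asked.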